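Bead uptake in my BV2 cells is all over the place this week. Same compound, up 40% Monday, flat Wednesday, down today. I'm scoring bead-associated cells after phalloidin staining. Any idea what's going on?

My best bet is that your score mixes internalized beads with beads stuck to the surface. Phalloidin outlines the cell but doesn't reliably separate the two, so small differences in washing can swing the result. Use biotinylated beads and label the external ones with fluorescent streptavidin before permeabilizing, or switch to pHrodo particles.

Next comes cell state, since BV2 uptake shifts with density, passage and serum. Seed equal numbers the day before, assay at about 60 to 70% confluence, and test for mycoplasma. Bead delivery also varies, so sonicate the stock, opsonize consistently and add one master mix at roughly ten beads per cell. Finally, a steady decline across the week could mean deteriorating compound, so use a fresh aliquot.

First compare the raw vehicle values from the three days. If they jump around, suspect the assay or cells. Then run one plate with vehicle, old and fresh compound, and 5 to 10 µM cytochalasin D added 30 minutes before a one-hour bead pulse. Plenty of bead-associated cells despite cytochalasin means you're scoring binding.

Count internal beads per cell, blinded, in triplicate wells on three separate days. If the controls settle down and the effect still changes direction, the compound probably does little at this dose.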